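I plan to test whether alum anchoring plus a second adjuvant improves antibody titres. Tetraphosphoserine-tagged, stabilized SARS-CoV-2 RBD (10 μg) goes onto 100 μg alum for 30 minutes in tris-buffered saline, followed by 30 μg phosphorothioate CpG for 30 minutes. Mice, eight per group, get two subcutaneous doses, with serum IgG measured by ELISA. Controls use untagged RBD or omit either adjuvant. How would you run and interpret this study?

Let's follow the RBD from the tube. Ten micrograms is roughly 0.4 nmol, a modest load for 100 µg of alum. Tris doesn't compete for the surface, so we expect nearly all the tagged protein to bind by ligand exchange. Untagged RBD will be held less firmly, which is the intended contrast.

Next we add CpG, bringing roughly 90 nmol of backbone groups against 1.6 nmol of phosphoserine. Could that excess strip the antigen? It would have to remove a large share to erase the anchoring effect. But phosphorothioate diesters bind largely electrostatically and are much poorer at ligand exchange than the tag's phosphate monoesters, which arrived first and hold at several points. If space runs short, we would expect some CpG to stay in solution. That CpG is still injected and active, provided we don't wash the pellet.

Under the skin, untagged RBD should leave quickly while tagged RBD persists and reaches lymph nodes with alum particles. CpG stimulates TLR9 and shifts the resulting antibodies towards IgG2a or IgG2c. At the final step, an IgG1-biased secondary would miss part of that gain, so we need detection across subclasses. We coat with untagged RBD so that antibodies to the linker aren't counted.

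I'd run it as planned, with tagged and untagged RBD each given with alum, CpG or both. We can spin a spare aliquot before and after CpG addition and measure supernatant RBD by immunoassay, since CpG interferes with absorbance at 280 nm. A reasonable schedule is dosing at weeks 0 and 6, with bleeds before the boost and at week 8. We should expect anchoring to survive and tagged RBD with both adjuvants to give the highest titres. Beating untagged RBD with both adjuvants shows the tag's contribution, and beating tagged RBD on alum alone shows CpG's. Claiming synergy would additionally require an interaction between those effects.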